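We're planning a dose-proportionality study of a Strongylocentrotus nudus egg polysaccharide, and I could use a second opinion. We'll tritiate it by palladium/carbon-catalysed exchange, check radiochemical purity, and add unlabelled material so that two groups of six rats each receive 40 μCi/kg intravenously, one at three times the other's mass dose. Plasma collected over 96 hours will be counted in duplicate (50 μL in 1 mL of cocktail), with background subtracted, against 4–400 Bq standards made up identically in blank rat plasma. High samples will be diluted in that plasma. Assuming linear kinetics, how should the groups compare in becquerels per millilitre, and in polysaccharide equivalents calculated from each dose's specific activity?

Your counter responds to light produced by tritium decay, whatever molecule carries the tritium. Plasma colour and protein do quench that light, and the loss can be substantial. However, your standards contain the same volume of the same matrix in the same cocktail, and you dilute with that plasma, so the calibration absorbs the loss. To distort the comparison, quenching would have to differ systematically between groups, and a threefold change in polysaccharide dose is very unlikely to do that. A badly haemolysed sample would show up in the counter's quench index.

The other thing to consider is label that has left the polysaccharide. Tritiated water or fragments count just as the parent does, and if no intact material remained, you could still see matching curves. As a rough estimate, your 1.48 MBq/kg gives an initial 37,000 Bq/mL in 40 mL/kg of plasma, whereas releasing 1% into body water gives only about 20 Bq/mL. Modest label loss therefore hardly touches the early curve, although it could matter in a low terminal tail. Your purity check covers the starting material, and counting a few late samples before and after drying would reveal tritiated water. Under linear kinetics, both groups lose the same fraction, so this affects what you call the terminal half-life without changing the predicted ratio.

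You should expect the two groups to have superimposable curves in Bq/mL, because they receive the same radioactivity per kilogram and clear the same fraction over time. The high dose has one third of the specific activity, so its polysaccharide-equivalent concentrations and AUC should be three times those of the low dose, with unchanged half-life, clearance and distribution volume. Calculate each specific activity from the total labelled plus unlabelled mass, and report the results as equivalents, as you propose.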